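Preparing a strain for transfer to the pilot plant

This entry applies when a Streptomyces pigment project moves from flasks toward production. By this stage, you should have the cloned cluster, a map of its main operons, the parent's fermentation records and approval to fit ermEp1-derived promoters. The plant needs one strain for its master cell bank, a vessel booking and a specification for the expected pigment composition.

Never copy the parent's harvest time into the booking. Replacement promoters can move onset from about 12 h to about 24 h and extend production by days. The old schedule could make you bank the wrong strain and empty the vessel too soon.

1. Build combinations. Randomize the main operons' promoters together, leaving the −10 and −35 boxes intact, in a host that tolerates the product. Screen about a hundred clones at around 90 h. Many may make nothing, and a late reading gives slow starters a fair chance.

2. Establish each candidate's harvest. This step matters most. Grow candidates and parent in triplicate, sampling every 12 h for at least 96 h, with extra samples between 12 and 30 h. Report onset as the interval from the last negative to the first positive sample. Continue until titers level off, and watch for declines, because waiting too long can also cost product.

3. Record dry biomass and every congener throughout. Later production may draw on different precursor pools, so the parent's composition may no longer apply.

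4. Fuse each native and synthetic promoter to a reporter, and assay it in the production host and medium on the same schedule. Use (sample activity − promoterless activity) / dry biomass, so that extra growth is not mistaken for strength. Measure cluster RNA too, since a reporter sits in a different context.

5. Choose on product, with single replacements as controls for each operon's contribution. Two strong promoters can enrich a minor congener while reducing the total. One strong promoter with a roughly native-strength partner may yield more.

6. Bank the winner, book the vessel from its curve and draft the specification from its composition at harvest. Confirm both in the first pilot run.

The half-day delay is a planning figure with limited support, and its cause is unproven. Your measurements in steps 2 and 4 take precedence.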